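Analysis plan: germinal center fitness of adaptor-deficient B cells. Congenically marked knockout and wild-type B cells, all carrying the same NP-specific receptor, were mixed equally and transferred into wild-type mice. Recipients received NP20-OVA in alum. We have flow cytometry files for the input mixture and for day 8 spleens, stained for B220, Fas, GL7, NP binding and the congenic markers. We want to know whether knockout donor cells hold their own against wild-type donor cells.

These counts arise as two donor populations enter the same germinal centers and expand on the same antigen. Their final ratio reflects their starting ratio and their relative success.

Dense NP-OVA causes trouble when the question concerns the balance between specificities. NP binders then leave so few OVA binders that stronger dominance is hard to see, and one needs lighter conjugates and both probes. Here, both donors carry the same receptor. The avidity advantage goes to both, and their ratio remains free to move either way. We will therefore use the standard co-transfer analysis.

1. Gate live B220+ Fas+ GL7+ cells and separate the donors by congenic marker.
2. For each recipient, divide the knockout-to-wild-type ratio in that gate by the input ratio.
3. Test the log of this value against zero, treating each mouse as one replicate.
4. Report the geometric mean ratio, its confidence interval and absolute donor counts.

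Our conclusion will concern the relative fitness of NP-specific cells under this immunization.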